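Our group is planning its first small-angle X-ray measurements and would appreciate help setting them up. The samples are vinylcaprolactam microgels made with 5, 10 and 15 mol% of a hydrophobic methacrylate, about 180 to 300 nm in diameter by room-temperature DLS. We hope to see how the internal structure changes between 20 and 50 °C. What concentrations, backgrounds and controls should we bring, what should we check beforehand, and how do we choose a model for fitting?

Bring each microgel at about 1, 5 and 10 mg/mL, dialysed, with plenty of the final dialysate as background. Around 0.5 mL of each usually suffices, though flow cells can need more. Use the lowest concentration with good signal, and check that the curves overlay once scaled by concentration. Add a microgel without methacrylate at the same crosslinker level, and a 20 mg/mL reserve, since swollen gels scatter weakly.

Confirm the q range before booking, because your particles are large for SAXS. Their first form factor minimum will be near 0.03 to 0.05 nm⁻¹, and Guinier analysis needs data below about 0.01 nm⁻¹. Ask for roughly 0.005 to 2 nm⁻¹, which usually means a synchrotron with a long camera or USAXS. Otherwise, static light scattering can supply the low q end.

Beforehand, run DLS from 10 to 50 °C and back in the same solvent, since the 15% sample may already be partly collapsed at 20 °C. Hold your highest concentration at 50 °C to check for aggregation, keeping salt low, and measure solids content and actual composition. If a sample's size never changes, check its vinylcaprolactam content by NMR before giving it a full temperature series, as a fast-reacting hydrophobic comonomer may form particles largely on its own in a batch synthesis.

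Measure at 20 and 50 °C and three or four points around each transition, equilibrating for ten minutes, then return to 20 °C. Take backgrounds in the same capillary at each temperature, and water for absolute intensity. Compare short successive frames for radiation damage, and degas the samples, as bubbles form on heating.

Fit the collapsed state first as a polydisperse sphere, including instrumental smearing. For swollen states, use a fuzzy sphere plus a Lorentzian term for network scattering, initially holding polydispersity fixed. SasView handles both. Methacrylates tend to react before vinylcaprolactam, so a dense core with a fuzzy shell is plausible, but adopt that model only if simpler ones leave systematic residuals. Fitted radii should generally sit a little below the DLS values, and polymer mass per particle should stay constant with temperature.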